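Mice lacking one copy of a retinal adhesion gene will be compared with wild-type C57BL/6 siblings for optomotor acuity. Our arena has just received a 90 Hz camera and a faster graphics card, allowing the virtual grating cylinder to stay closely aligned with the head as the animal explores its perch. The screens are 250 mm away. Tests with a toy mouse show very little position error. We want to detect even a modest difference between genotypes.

Thresholds collected straight away could mistake agitation for poor sight. A cylinder that snaps to the head expands stripes suddenly on one side, which can frighten a mouse like an oncoming object. Each flinch then produces another snap. The toy cannot reveal this cycle because it never reacts.

We will therefore add lag intentionally, centering the cylinder on the mean of the last 60 positions, about 0.7 seconds, with the buffer seeded from the first valid position. Grating rotation and scored head angles will skip this step.

Because the evidence is anecdotal, live mice will determine the final window. We will extend it until head and center logs show no self-renewing bouts of jerks, then freeze it for both genotypes, rechecking after any software or timing change. A passing 10 mm offset costs only about 4% in spatial frequency.

We will score the fraction of frames with head velocity within 9°/s of the 12°/s stimulus, subtract stationary-grating chance, and take acuity as the half-maximum of a logistic fitted to the falling limb.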